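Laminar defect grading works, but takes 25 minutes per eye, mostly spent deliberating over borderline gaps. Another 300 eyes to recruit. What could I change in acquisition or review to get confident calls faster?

I'd start by giving graders an "indeterminate" option and a limit of about 60 seconds per gap. Many borderline gaps are vessel shadows or poor signal, which longer inspection won't resolve.

For review, I'd use this routine:

1. Fix the definition. A common one requires an anterior surface discontinuity at least 100 µm wide and 30 µm deep on two adjacent scans. Keep your existing thresholds if they differ, and make a reference sheet of about 20 agreed examples.
2. Screen en face, then confirm in linked orthogonal B-scans with the vessel map overlaid. A shadow starts at an overlying structure and darkens the column beneath it, whereas a convincing defect has visible edges and well-lit tissue above it.
3. Precompute attenuation-compensated images to show beside the originals. Require support in both, since compensation can amplify noise.
4. Count marginal gaps separately from central holes. Most are probably real, but scleral birefringence can occasionally create a near-vertical dark band that mimics disinsertion and passes all these checks. If you have polarisation-diverse detection (swept source doesn't imply it), compare the same slice in the polarisation-independent image, where this artefact fills in. Otherwise, record "suspected defect, birefringence artefact not excluded", move on, and check later whether reclassifying some changes your conclusions.
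5. Send indeterminate gaps to a weekly masked consensus session. If your endpoint is simply presence per eye, stop at the first definite defect.

At acquisition, these changes should help most:

1. Use enhanced depth imaging or swept source, focused on the lamina. Aim for roughly 30 µm line spacing and 15 to 20 averaged frames as tolerated, so a real defect spans several scans.
2. Add 24 to 48 radial scans if peripheral disinsertions cause the hesitation, as these cross the insertion squarely.
3. Check the scan before the participant leaves. Repeat doubtful areas through a different part of the dilated pupil, because shadows shift relative to the lamina while defects stay put, though a birefringence band may stay put too.

Try the review changes on 20 to 30 previously graded eyes, masked and including difficult ones, and compare time, agreement and the indeterminate rate. Reaching ten minutes per eye would save 75 hours. Better scans may reveal more defects, so retain your original scan for comparability, and report indeterminate eyes separately rather than counting them as normal.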